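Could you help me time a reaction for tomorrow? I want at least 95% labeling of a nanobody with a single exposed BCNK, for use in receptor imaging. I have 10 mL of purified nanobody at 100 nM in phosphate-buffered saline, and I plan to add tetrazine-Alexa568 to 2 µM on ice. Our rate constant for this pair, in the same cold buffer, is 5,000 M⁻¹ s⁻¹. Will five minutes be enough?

The standard approach is to predict yield from 1 − exp(−k[dye]t), and its weakness is that it can greatly overpredict labeling when the BCNK sits on a live cell. There, the reaction slows sharply after a minute or two, and a tolerated five-minute stain on ice may reach only one site in five. More dye, time or heat brings diminishing returns, and more dye can damage cells, so the fraction has to be measured against a reference of known brightness.

Your BCNK is on a purified protein in buffer, and your rate constant was obtained under matching conditions. You can use the equation as it stands.

1. Check the excess. You have twenty dye molecules per nanobody, so at most 5% of the dye is consumed. Treating its concentration as constant is reasonable.
2. Find the observed rate. Multiplying 5,000 M⁻¹ s⁻¹ by 2 × 10⁻⁶ M gives 0.01 s⁻¹.
3. Evaluate your plan. At 300 seconds, the predicted fraction is 1 − exp(−3), or about 95%, which leaves no margin.
4. Mix well and incubate for ten minutes on ice, protected from light. This raises the prediction above 99% of reactive sites.
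5. Concentrate the sample and pass it through a desalting column, so that leftover dye is not counted as conjugate.
6. Take the usual absorbance spectrum. Subtract the dye's contribution at 280 nm, convert both absorbances to concentrations, and confirm a dye-to-protein ratio near one.

Do not apply a fivefold correction to this preparation. If you later perform the tetrazine reaction directly on cells, check the efficiency in that system yourself, since the evidence for low yields is limited and other groups' experience is mixed. For tomorrow, ten minutes should be ample.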